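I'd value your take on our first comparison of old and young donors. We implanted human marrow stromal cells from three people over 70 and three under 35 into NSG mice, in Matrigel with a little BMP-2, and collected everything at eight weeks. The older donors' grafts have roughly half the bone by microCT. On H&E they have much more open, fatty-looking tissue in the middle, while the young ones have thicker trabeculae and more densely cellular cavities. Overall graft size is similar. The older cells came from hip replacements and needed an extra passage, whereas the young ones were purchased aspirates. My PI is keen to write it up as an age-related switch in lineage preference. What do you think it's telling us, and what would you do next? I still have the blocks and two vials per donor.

These older preparations make less bone, but I wouldn't call it a lineage switch yet. The open tissue may not be fat, since leftover Matrigel can leave round holes that mimic adipocytes even at eight weeks. Age is also completely confounded with harvest site, hip disease and passage, and poorer survival or weaker osteogenesis could give the same picture. Any real fat could be mouse, and BMP-2 can recruit host cells to make bone.

I'd start with the blocks:

- Stain for perilipin alongside identically processed fat, with trichrome to help distinguish gel and fibrous tissue. Count only holes with a perilipin-positive rim as adipocytes.
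- Pair human-specific Ku80 or lamin A/C with perilipin and with osterix, using mouse tissue as a negative control.
- Count human cells at three or more levels, blinded, treating each donor as one replicate.
- Look for sinusoids, megakaryocytes and erythroid islands before calling the cellular cavities marrow.

More adipocytes and fewer osteoblasts among the surviving human cells would support your PI. Perilipin-negative holes would suggest unreplaced gel. Few human cells would suggest poor persistence, while mostly mouse fat would point to a host response.

Then thaw one vial per donor, bank extra, and compare colony formation, senescence and bone and fat differentiation at matched population doublings. Giving the young cells extra passages tests the culture explanation cheaply.

Save the second vials for repeat implants, including gel with BMP-2 alone and cells without BMP-2. Freeze some of that tissue for Oil Red O, since paraffin processing removes lipid. To claim age itself, you'll need more donors from a matched source, ideally iliac aspirates at both ages.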